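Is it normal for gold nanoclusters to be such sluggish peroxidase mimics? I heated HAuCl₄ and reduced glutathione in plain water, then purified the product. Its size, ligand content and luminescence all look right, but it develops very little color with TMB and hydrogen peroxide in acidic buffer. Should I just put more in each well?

Remake them in base first. Your mixture sits near pH 2, and clusters grown at pH 10 can be roughly 30 times as active despite similar size and ligand content. After mixing gold and glutathione, add seven equivalents of NaOH per gold, confirm a pH near 10, and only then heat at 70 °C for 24 hours. Keep the TMB reaction near pH 3, because neutral buffer slows it. Evidence is still limited, so compare old and new batches at equal gold, using blank-subtracted initial slopes at 652 nm.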